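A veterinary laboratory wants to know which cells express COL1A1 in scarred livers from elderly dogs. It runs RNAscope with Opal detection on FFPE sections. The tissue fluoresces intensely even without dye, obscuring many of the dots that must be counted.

**What should the laboratory add, and when?** It should photobleach after AMP3, before any HRP reagent. Slides spend 30 minutes on a white lightbox in fresh PBS containing 4.5% hydrogen peroxide and 24 mM sodium hydroxide, followed by thorough rinsing.

**Why choose that moment?** Bleaching before hybridization weakens staining, probably through RNA damage, while bleaching last endangers the dyes. Completed amplification trees survive well enough for counting.

**Will it work in dog liver?** That needs checking. On neighboring bleached and unbleached sections, canine PPIB counts should match and dapB should remain blank.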